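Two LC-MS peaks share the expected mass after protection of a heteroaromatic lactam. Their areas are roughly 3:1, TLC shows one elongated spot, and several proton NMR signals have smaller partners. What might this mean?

You most likely have N- and O-protected regioisomers, since lactam anions can react at either atom. Rotamers can also double NMR signals, but usually give one LC peak.

Run HSQC and HMBC on the mixture. For an alkoxymethyl group, expect the methylene carbon near 70 to 78 ppm on nitrogen and around 90 on oxygen. The N-isomer's methylene protons correlate with both carbons flanking nitrogen. Take the ratio from NMR, because UV responses differ.

Try a shallow column gradient with 1% triethylamine, as the O-isomer, usually faster running, can be acid-sensitive. For the next alkylation, silver carbonate in toluene favours oxygen with ordinary alkyl halides, while sodium hydride in THF, with lithium bromide if needed, favours nitrogen. With a chloromethyl ether and an alkoxy 2-pyridone, however, silver can give the N-isomer, so try DIPEA in DMF for oxygen and check the crude ratio, which depends on the ring. If isolated peaks return to 3:1, check for interconversion by variable-temperature NMR.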